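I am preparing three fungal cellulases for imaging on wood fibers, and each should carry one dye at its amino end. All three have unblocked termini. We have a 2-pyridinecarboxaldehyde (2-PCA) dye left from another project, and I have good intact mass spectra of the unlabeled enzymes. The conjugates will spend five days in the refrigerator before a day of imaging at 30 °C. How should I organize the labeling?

Let each enzyme have its own reagent selection. A 2-PCA is a sensible candidate, but it may label one protein almost fully and another only halfway. Two days in the cold can remove anything from none to over half of the label.

1. Test each cellulase with several 2-PCAs, a triazolecarbaldehyde and an oxazoline, remembering that oxazolines also modify lysines. Proline at position two rules out the first two classes. Incubate 50 µM enzyme with 100 equivalents in pH 7.5 phosphate for 23 hours at 37 °C.
2. Measure intact masses before and after a day of dialysis at 4 °C. Divide singly labeled intensity by that of all forms, including unlabeled enzyme.
3. Wherever multiple labels persist, change reagent or locate the single label by digestion and tandem mass spectrometry. A stray adduct might outlast the terminal one. Evidence for persistent non-lysine adducts is narrow, so let your own spectra guide you.
4. Rehearse your storage and imaging schedule while dialyzing, since reattachment hides loss. Loss equals 1 − (current labeled fraction / initial labeled fraction).
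5. Pick whichever leaves the most single, terminal label on imaging day, and confirm with the actual dye.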